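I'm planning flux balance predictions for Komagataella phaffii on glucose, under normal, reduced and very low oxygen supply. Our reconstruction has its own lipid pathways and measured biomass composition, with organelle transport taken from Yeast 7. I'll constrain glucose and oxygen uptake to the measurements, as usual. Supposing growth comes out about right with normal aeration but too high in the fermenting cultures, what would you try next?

That would be a one-sided error, confined to a shortage, in a network assembled partly from borrowed pieces. Reactions that look harmless individually can join into a cycle that achieves something no cell can. An optimization will rely on that cycle as soon as it becomes profitable, so success elsewhere doesn't clear the network.

Your shortage is oxygen, and your borrowed pieces include a known offender's compartment. In Yeast 7, the unsupported mitochondrial aspartate transport reaction r_1117 permits a loop that inflates growth at high glucose-to-oxygen ratios, probably by making energy available without respiration. Your model may lack the rest of the loop, so this is only a suspicion. If it holds, you would overrate the organism's tolerance of poor aeration, or invent an energy cost to explain the gap.

Locate that reaction by its equation, taking care not to confuse it with the real aspartate-glutamate exchanger. If present, bound it at (0, 0) and repeat all three conditions. If it is responsible, the fermenting predictions should drop while the aerated one hardly shifts.

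If it is absent, or an excess remains, pin growth at its optimum in the worst condition and minimize the sum of absolute fluxes. Cycles that still carry heavy traffic are probably supporting growth. Compare their reactions with the proteins' documented functions, and close unsupported ones one at a time, rerunning everything, before you adjust ATP maintenance.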